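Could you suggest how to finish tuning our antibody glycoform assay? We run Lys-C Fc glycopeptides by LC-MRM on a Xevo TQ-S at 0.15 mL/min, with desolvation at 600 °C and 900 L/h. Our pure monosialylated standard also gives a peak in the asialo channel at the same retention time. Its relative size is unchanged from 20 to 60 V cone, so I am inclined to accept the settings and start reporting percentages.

Ramping the cone is the usual fragmentation check, but it misses sialic acid lost during spraying and drying. Your coeluting peak suggests such loss. Calculate F = D/(D + P) from that peak's area D and the parent area P. Vary desolvation temperature, desolvation gas and capillary voltage together in a factorial design, replicating a center point near 400 °C, 400 L/h and 3 kV. Expect heat and gas to matter most, though the evidence covers only one peptide backbone. Choose the settings with the lowest F that leave adequate parent signal.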